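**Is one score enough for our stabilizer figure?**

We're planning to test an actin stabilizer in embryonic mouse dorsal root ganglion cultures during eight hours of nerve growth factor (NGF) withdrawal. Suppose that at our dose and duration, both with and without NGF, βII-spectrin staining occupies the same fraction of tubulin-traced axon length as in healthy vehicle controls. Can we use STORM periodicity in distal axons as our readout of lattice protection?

**Best answer:** Periodicity describes order only where there is spectrin to image. That becomes a problem with 10 µM jasplakinolide in these neurons, because it preserves the repeat during withdrawal while leaving occasional stretches unstained. Coverage then needs reporting as a separate outcome.

Your coverage matches healthy controls at the dose and duration you will use, in both NGF conditions. There is no coverage loss for the score to overlook. Go ahead with periodicity as your protection readout, comparing the stabilizer with matched vehicle, with and without NGF.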